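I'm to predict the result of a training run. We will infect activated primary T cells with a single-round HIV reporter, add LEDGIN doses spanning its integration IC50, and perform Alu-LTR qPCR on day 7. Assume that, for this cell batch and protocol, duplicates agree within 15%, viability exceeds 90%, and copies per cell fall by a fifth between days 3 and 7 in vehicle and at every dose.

Most people would worry about leftover unintegrated DNA, but the Alu-LTR assay is specific for integrated copies.

I'm more interested in the week of proliferation, during which any disadvantaged subgroup can dwindle. In primary T cells, those expressing viral genes appear to be outgrown, whereas drug-silenced proviruses persist. A late curve can then go flat or even climb, which is why integration is better measured around day 3 and checked around day 7.

That distortion needs retention to differ between doses. Here every culture keeps four fifths of its copies, so dividing treated by vehicle multiplies the true ratio by 0.8/0.8, which is one. I expect integrated copies to fall with dose, reaching half of vehicle near the IC50. I'll keep the day 7 harvest, normalize to vehicle and fit the curve as usual.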